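A pharmacologist naturally assumes that if a selective dose of an inhibitor does nothing, its target enzyme is unimportant. But serum in the culture medium contains the lipid that sphingosine kinase 1 makes. It possibly keeps cells supplied while the enzyme is blocked, hiding the enzyme's role.

A microbiologist may similarly dismiss an iron carrier that fails to improve bacterial growth. Yet a protein digest in the medium can deliver iron too, so the controls already thrive. Both experimenters think they control an input that has another way in.

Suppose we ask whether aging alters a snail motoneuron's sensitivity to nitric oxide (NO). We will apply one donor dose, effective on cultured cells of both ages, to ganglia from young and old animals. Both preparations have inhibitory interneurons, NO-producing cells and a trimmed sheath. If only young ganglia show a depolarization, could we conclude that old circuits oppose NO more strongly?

Again the tested input has a second source, and the more that source provides, the less an addition can reveal.

| Part | Kinase assay | Iron assay | Ganglion |
|---|---|---|---|
| Input | Lipid | Iron carrier | NO |
| Other source | Serum, possibly | Digest | Nearby cells |
| Tempting verdict | Enzyme irrelevant | Carrier useless | Circuit opposes NO |

Old ganglia might simply release more NO, in which case you would mistake fuller activation for stronger opposition. Whether they do must be tested.

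A tissue's own modulator can saturate the response that isolated cells display. Changing the medium will not remove a source inside the tissue, so inhibit NO synthase. At both ages, compare vehicle with 1 mM L-NAME plus 100 µM 7-nitroindazole, starting with one to two hours and extending until any recovery levels off. Reapply the same dose. A restored response in old ganglia would support saturation. If none appears, examine incomplete inhibition and drug access along with circuit effects.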